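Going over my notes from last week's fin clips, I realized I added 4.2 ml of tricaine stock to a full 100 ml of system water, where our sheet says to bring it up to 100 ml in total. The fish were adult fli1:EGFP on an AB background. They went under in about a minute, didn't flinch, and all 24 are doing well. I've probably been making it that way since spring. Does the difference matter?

No, the difference is too small to matter. You had 4.2 ml of stock in 104.2 ml rather than 100 ml, which makes the bath about 4% weaker than intended. Assuming the usual 4 mg/ml stock, that is about 161 mg/l instead of 168 mg/l, and both are well within the normal range for anesthetizing adult zebrafish.

The fish also gave you the evidence that counts. Going under in about a minute, not reacting to the cut and all recovering is just what you want from a fin clip. There's no reason to think the ones you've done since spring were underdosed because of this, and nothing needs repeating.

Next time, put the 4.2 ml in a measuring cylinder first and top up to 100 ml so that your practice matches the sheet. If it's handier to start with a full 100 ml of water, adding 4.4 ml of stock gives essentially the intended concentration. A dated line in your notebook saying how you've been making it will keep the record accurate for your methods section.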